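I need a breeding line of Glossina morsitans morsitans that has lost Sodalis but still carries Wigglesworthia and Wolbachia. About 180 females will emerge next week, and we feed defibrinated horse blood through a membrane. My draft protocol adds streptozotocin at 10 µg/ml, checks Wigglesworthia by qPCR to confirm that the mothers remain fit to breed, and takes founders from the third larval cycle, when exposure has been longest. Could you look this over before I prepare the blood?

Cut the dose to 0.5 µg/ml, or you are unlikely to have any third-cycle pupae. At 2.5–20 µg/ml, streptozotocin atrophies the ovaries, and each female leaves one larva at most. Wigglesworthia density stays normal, so your qPCR would pass sterile flies. Continuous feeding at the lower dose preserves breeding and still yields cleared offspring.

Medicate every meal from emergence, roughly every 48 hours, and keep an untreated cage alongside. Mate the females at three to four days old and continue dosing as they reproduce. Compare larvae per surviving female between cages through at least cycle two, since the first deposition can succeed even at a sterilising dose.

Save every pupa, labelled by cycle. Choose founder cohorts by testing offspring with Sodalis exochitinase qPCR and microaerophilic culture, using untreated flies as positives. Check Wigglesworthia and Wolbachia copies per host genome against controls of the same age.

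Intercross cleared cohorts on plain blood, confirm clearance in their progeny, and retest fortnightly. These doses rest on one colony, so let your own larval counts confirm them.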